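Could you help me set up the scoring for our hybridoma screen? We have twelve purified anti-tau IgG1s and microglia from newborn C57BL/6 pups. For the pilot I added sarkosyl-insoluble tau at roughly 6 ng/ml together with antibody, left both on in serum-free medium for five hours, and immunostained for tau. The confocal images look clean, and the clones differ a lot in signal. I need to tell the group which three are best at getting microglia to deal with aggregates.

Your cells were eating and digesting tau throughout those five hours, so each image records the balance. IgG1 that engages Fcγ receptors pushes that balance towards lysosomal breakdown, and good clones may leave only one to two thirds of control staining. Complexes that miss those receptors seem to enter anyway and persist, giving up to roughly double. Shortlisting your brightest wells could thus discard your best clones. Here is what I would do.

1. Fix cells at several times and settle on one where control tau is comfortably above background. A short incubation is no guarantee of a pure uptake reading.
2. Give tau and antibody 30–45 minutes together at 37°C, spanning 0.01–10 µg/ml antibody. Reserve wells for matched isotype, tau alone and no treatment.
3. Use a detection antibody raised outside mouse, against a remote epitope. Record tau spot area above background per viable cell.
4. Divide by the same preparation's isotype value to get R. Shortlist the clones with the greatest 1 − R over the dose range in three preparations. This choice matters most.
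5. Challenge each hit, since masking and reduced entry also lower staining. Pretreat for 1.5 hours with anti-CD16/CD32, titrating up to about 3 µg/ml and keeping it present, or use an effectorless variant. Tau should return, which argues against masking when the variable domains are the same.
6. Start a bafilomycin A1 titration one hour before tau, with and without antibody. Recovery points to lysosomes. Expect tau-only wells to climb severalfold too, so you cannot read this as uptake or as antibody-specific degradation.
7. Verify acidic delivery using pHrodo-labelled antibody, including antibody alone, which cells also internalise. Assay tau depletion from the medium if you need uptake itself.

Few antibodies have been characterised this way, and IgG2 in BV2 cells can raise cellular tau. Repeat the controls if you change cells, isotype, tau dose or detection. Report tau lowering, since full destruction and benefit in mice remain unproven.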